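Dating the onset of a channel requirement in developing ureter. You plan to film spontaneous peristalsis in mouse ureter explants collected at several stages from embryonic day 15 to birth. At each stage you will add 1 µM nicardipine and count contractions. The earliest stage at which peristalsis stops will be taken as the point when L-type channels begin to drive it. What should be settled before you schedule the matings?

Check whether the date depends on the drug. In isolated mouse renal pelvis, Ca²⁺ waves keep most of their frequency and propagation in 1 µM nicardipine but become undetectable in 1 µM isradipine. Should embryonic ureter share this behaviour, the two could give different developmental timetables.

At every stage, allocate separate explants to nicardipine, isradipine, the T-type blocker TTA-A2 and vehicle. Record individual baselines, then increase concentrations tenfold from 1 nM to 10 µM, with ten minutes of equilibration and five of filming per step. Score contraction frequency, travel and wall displacement against baseline and vehicle.

Compare the dihydropyridines stage by stage. Whether a mismatch comes from isradipine reaching T-type channels, from reliance on Cav1.3 or from weaker block by nicardipine, you handle it the same way: describe the sensitivity to each drug and name no channel. A TTA-A2 response suggests T-type involvement but does not break the tie.

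Breed enough litters for four groups per stage, and mark as supporting L-type dependence only those stages at which both dihydropyridines suppress peristalsis below 1 µM.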